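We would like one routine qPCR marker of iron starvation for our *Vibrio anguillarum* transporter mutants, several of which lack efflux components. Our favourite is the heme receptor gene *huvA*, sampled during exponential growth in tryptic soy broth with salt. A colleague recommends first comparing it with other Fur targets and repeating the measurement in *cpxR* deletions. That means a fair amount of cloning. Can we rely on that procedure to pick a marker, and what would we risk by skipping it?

Without those checks, you risk reporting an uptake defect when an envelope stress regulator is driving your marker. That is what *hutA* alone would suggest in *V. cholerae* lacking all six RND pumps. During exponential growth in rich medium it rises through CpxR, while *irgA*, *tonB1* and *vibF* show no clear change. Deleting *cpxR* removes the rise and leaves the wild-type baseline intact.

The procedure is a sound test of whether a rise is shared among Fur targets and whether it needs CpxR. I wouldn't assume that *huvA* will give the same answer as *hutA*, and passing in one mutant or medium doesn't qualify a marker for the others. Work in this order, which also limits the cloning.

1. Choose *huvA* and three more Fur-repressed genes from separate operons, covering TonB and siderophore functions. Add *cpxP* to follow Cpx activity.
2. Measure them in the parent and each mutant in your own broth, at matched density and with validated reference genes.
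3. Include cultures exposed to dipyridyl, beginning with about 130 µM for one hour. Replace any Fur marker that fails to respond.
4. Wherever a target is elevated, compare four strains: parent, mutant, parent Δ*cpxR* and mutant Δ*cpxR*. A rise that vanishes without *cpxR* depends on Cpx.
5. Resist replacing the deletions with iron supplementation. At 500 µM, iron turns off Cpx in the *V. cholerae* mutant, so a fall in the marker is predicted under both interpretations.

Investigate iron limitation in mutants where several targets climb together. If *huvA* climbs alone and needs *cpxR*, report Cpx-dependent expression and strike it from your candidates. For routine use, choose a gene that responds to the chelator, agrees with the rest of the panel across your mutants and shows no separate CpxR-driven rise.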